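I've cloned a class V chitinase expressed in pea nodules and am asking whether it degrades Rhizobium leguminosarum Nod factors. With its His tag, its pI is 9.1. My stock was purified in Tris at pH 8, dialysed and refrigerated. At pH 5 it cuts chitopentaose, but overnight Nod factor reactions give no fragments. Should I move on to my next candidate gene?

Give this one another test first. Your workflow can hide Nod factor cleavage while leaving chitopentaose cleavage visible, possibly through unsuitable assay pH or instability near the pI.

Make a new batch, cold, in 50 mM sodium phosphate and 300 mM NaCl at pH 7.5. Use 10, 20 and 600 mM imidazole for lysis, washing and elution, checking each buffer's pH. Straight off the column, mix the eluate 1:1 with glycerol and bring it to pH 7.0 with 500 mM sodium acetate, pH 4.0.

Assay it fresh and undialysed, diluting to 0.25 µg/mL so that little imidazole carries over. Use 60 µM Nod factor in 25 mM potassium phosphate, pH 7.0, with 0.5% DMSO and 10 µg/mL BSA. After 12 hours at 37 °C, compare butanol extracts with an empty-vector control by C18 HPLC, and verify products by mass.

Make all these changes together, although they are proven for only one enzyme. Before dropping the gene, also try pH 5, 6 and 7 side by side, more enzyme with matched imidazole, and other Nod factors.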